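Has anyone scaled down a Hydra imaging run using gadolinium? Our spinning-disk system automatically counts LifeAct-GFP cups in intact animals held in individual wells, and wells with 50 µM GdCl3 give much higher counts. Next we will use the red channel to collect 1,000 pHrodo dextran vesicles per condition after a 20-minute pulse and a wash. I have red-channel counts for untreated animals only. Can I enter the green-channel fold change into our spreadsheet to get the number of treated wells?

Enter a fold change of one for now. Your wells per condition should equal 1,000 divided by untreated red vesicles per well, with the imaged area held constant.

LifeAct snapshots count intermediates even when the animal is alive. Cup number is initiation rate times lifetime, whereas vesicle production is initiation rate times the fraction that close. Gadolinium enriches cups in intact Hydra without detectably increasing filled vesicles under your pulse conditions. Assuming a fourfold gain would leave you with about a quarter of your target.

That evidence covers only one dose and pulse length, so check in your own system. Pulse both groups together in at least three independent preparations of about ten animals per condition. Wash, relax in 2% urethane and image immediately, staggering wells because urethane is cytotoxic. Analyze animals within preparations, and drop wells only if red counts rise.

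If the channels disagree, film both fast enough to resolve a roughly two-minute cup and score how many leave filled vesicles. A pH-insensitive dextran will test whether poor acidification is hiding any.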